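It is easy to conclude that Wolbachia, a bacterium living in mosquitoes, ignores blood meals, because its transcripts don't rise after feeding with heat-treated plasma. With unheated plasma they do rise. Heating disables something in the meal, possibly the immune proteins called complement.

Yeast membranes invite a similar mistake. Frozen storage lowers the activity of their proton pump, even in glycerol, while other enzymes go on supplying a signal. Both preparations seem usable after a conventional temperature treatment, yet neither represents the fresh material.

Users bring us plans such as this one.

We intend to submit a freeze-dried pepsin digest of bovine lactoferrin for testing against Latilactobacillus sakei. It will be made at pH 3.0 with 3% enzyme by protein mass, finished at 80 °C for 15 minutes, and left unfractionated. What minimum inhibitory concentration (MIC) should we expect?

Your sample, like the plasma, would reach the assay already stripped of anything that cannot stand heat. As with the yeast membranes, a remaining signal could pass for the full activity. Expect an MIC that makes your material look worse than it is.

Think of tenths of a milligram per millilitre for half-inhibition of growth, where an unheated digest may need only hundredths. That roughly twentyfold gap rests on one strain, so don't use it to correct a result. Its cause is unproven, but a crude digest may hold little heat-stable lactoferricin and rely on other components.

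Please stop the pepsin by slowly adding 1 M NaOH until the pH settles at 8.0, then freeze-dry without heating. Send undigested lactoferrin and an enzyme blank with matching salt, and replace any heated sample that misses your cut-off with an unheated one before rejecting it.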